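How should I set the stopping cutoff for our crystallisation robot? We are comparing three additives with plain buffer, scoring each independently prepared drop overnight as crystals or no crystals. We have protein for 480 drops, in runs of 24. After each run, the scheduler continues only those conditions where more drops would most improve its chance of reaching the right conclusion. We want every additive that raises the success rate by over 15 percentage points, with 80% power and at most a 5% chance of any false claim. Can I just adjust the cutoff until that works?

Settle the size of the opening run first. Your scheduler can push familywise error above 5% even if you use all 480 drops and keep the same final analysis. The likely reason, though unproven, is that an additive with a lucky start looks settled, receives no more drops, and is selected on its uncorrected estimate. Shelving plain buffer after an unlucky start would flatter all three additives. The stopping cutoff does not govern those choices.

Build this expected-loss rule into a simulator. Give each condition a Beta(1 + successes, 1 + failures) posterior. Each possible conclusion names the set of additives beating buffer by 0.15, including the empty set. Let P be the highest posterior probability among those conclusions. For every permitted set of continuing conditions, average the updated P over the next run's beta-binomial predicted outcomes and subtract the current P. Continue the set with the largest gain.

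Then work in this order:

1. Simulate 480 drops in one stage, both with useless additives and with the improvement you hope for. You need adequate power and error comfortably below 5%. Otherwise, revise the total or margin.
2. Turn on the scheduler, keeping the total fixed. With useless additives, enlarge the opening stage from 24 drops to 48, 72 and onward, shared among all conditions, until familywise error meets 5%. This is the crucial step.
3. Recheck power, saving each stage's gain and best conclusion in both scenarios.
4. Replay those records over a grid of cutoffs C/Q, the cost of a run divided by the loss from a wrong conclusion. Stop when the best gain is at most C/Q, and keep the largest cutoff meeting both targets.
5. Confirm with new simulations. Using 5,000 gives a standard error of about 0.3 percentage points near 5%.

Also simulate keeping all four conditions, which may use less protein unless one is far worse.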